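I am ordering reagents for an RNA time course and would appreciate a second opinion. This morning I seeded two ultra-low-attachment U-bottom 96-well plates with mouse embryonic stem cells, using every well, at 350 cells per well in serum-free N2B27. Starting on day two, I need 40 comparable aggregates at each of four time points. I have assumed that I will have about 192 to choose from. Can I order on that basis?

Yes, place the order. The setup that upsets this sort of estimate is N2B27 in hanging drops, where 800–1,000 cells tend to end up as several differently sized aggregates. You used U-bottom wells, in which cells in that same medium draw together into one. Your two plates should therefore supply about 192 comparable aggregates, each starting from roughly 350 cells, leaving 32 beyond the 160 required. Take the usual look at 48 hours to confirm one in each well, and leave them in their own wells until sampling.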